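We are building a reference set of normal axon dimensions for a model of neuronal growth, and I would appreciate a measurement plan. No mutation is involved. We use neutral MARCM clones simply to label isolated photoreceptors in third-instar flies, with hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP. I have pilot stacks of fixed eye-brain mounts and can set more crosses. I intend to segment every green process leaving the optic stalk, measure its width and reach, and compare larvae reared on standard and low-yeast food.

Your segmentation needs to leave out Bolwig's nerve. This is the larva's own optic nerve, and with these transgenes you should expect it to carry GFP even though Tub-Gal80 is present. Software will read it as one unusually long, wide axon in each hemisphere. With few labeled cells, that can distort both the means and the spread of your reference set.

1. Mount larvae of the full genotype from both diets without heat-shocking them. Expect a single bundle entering the lobe and no labeled retinal growth cones. This pattern has little documentation and no tested explanation, so verify it under your rearing conditions. Animals lacking GFP would show you only autofluorescence.

2. Outline the nerve in every stack before measuring. It starts near the mouth hooks, travels over the eye-antennal disc and through the stalk, and terminates in the larval optic neuropil. None of its cell bodies lie in the disc. Remove it from all measurements. If you cannot find it, look for tearing, a stack that stops too soon, or an absent driver or reporter.

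3. Accept a process only when it connects to a GFP-positive soma in the disc. This requires sparse clones and images spanning the whole disc, stalk and lobe.

4. Sort the accepted axons by markers, using nuclear Senseless for R8 and crossing in Ro-tau-lacZ for R2-R5. The nerve also expresses that lacZ reporter, so double labeling cannot qualify a bundle for your set.

5. Apply identical rules to both diets, with standard food as the baseline. A few R2-R5 axons beside the nerve normally reach the medulla, so their presence alone is no evidence of a dietary effect.

Finally, run the pipeline on mounts without labeled disc cells. It should return no axons. A lone green nerve is no reason to discard a mount, whereas a uniformly green photoreceptor field suggests that Gal80 is missing.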